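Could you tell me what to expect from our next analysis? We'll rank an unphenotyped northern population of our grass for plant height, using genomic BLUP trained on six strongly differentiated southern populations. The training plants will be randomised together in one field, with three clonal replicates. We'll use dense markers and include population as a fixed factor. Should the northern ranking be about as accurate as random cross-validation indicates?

Confounding of population with site is the obvious fear, but your single randomised field removes it. More relevant is that you are setting aside the variation between groups, then asking about a group you haven't measured. Whenever the same causes act both between and within groups, removing the group means also removes evidence about those causes.

An allele that is common in your tall populations and rare in your short ones may segregate among the northern plants. With the factor included, the model learns little about it from that contrast. This is probably why such a factor can worsen the ranking even inside a single new population.

So expect lower accuracy than cross-validation suggests, partly because distant populations are harder anyway, and perhaps partly because of the factor. Where its penalty occurs, think of roughly 0.06 in correlation, and sometimes 0.2. Random folds are unlikely to reveal it, as every population stays in training. Other labs have had mixed results, so get your own estimate.

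Hold back one entire southern population at a time, predict it with and without the factor, and correlate predictions with heights within it. Test fixed principal components likewise if they tempt you, since they occasionally lose far more. Compare the worst cases as well as the means, and without a consistent gain, rank the northern plants with only the intercept fixed.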